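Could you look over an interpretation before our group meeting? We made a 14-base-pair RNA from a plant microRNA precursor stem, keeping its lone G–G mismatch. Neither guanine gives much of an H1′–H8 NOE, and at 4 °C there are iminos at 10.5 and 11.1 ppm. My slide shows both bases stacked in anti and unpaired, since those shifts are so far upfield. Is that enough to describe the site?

Spectra like yours often arise when paired guanines flip between the two Hoogsteen orientations, syn–anti and anti–syn. The motion washes out the intense syn NOE, while the carbonyl-bonded anti imino and the exposed syn imino both resonate upfield. Neither observation establishes unpaired anti bases.

Present the flipping pair as your hypothesis. Then order a strand with N1-methylguanosine at the mismatch, which blocks imino donation and settles that residue into syn. Measure its C8 shift, expecting roughly 4 ppm downfield of anti values. Losing the syn imino with little movement elsewhere supports a state your native RNA already visits.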